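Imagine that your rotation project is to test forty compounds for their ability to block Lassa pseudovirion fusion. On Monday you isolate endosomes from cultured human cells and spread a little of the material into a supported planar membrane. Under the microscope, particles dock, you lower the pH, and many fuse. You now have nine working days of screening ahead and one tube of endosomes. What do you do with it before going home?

You put it in the refrigerator, at 4 °C, labeled "Do not freeze." Habit says −80 °C, but endosomes that have been frozen can make misshapen membranes on which virus lands perfectly well and never fuses. All forty compounds could look like hits, and you could not rescue the preparation. Refrigerated, it should serve for up to two weeks, losing around a quarter of its ability to support fusion. That figure is only a rough guide, so each day confirm that the membrane is smooth and judge compounds against that day's vehicle control.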